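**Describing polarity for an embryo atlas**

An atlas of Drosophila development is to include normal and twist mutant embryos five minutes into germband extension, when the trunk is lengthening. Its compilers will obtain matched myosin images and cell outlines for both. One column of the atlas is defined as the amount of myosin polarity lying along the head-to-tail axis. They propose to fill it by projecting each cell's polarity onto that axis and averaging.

This proposal is correct. Projection misleads when it is read as myosin recruitment. In the early fly germband, alignment widens the projected gap between these genotypes, while amplitude shows no clear gap and only briefly rises slightly faster in normal embryos. Reports conflict between laboratories, so recruitment claims require checking amplitude, its rate and alignment in one's own movies.

The atlas asks only for polarity along an axis, so direction properly counts. Calculate A·cos(2δ) for each cell, where A is amplitude and δ is misalignment. Average within embryos, and enter each genotype's mean with its confidence interval.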